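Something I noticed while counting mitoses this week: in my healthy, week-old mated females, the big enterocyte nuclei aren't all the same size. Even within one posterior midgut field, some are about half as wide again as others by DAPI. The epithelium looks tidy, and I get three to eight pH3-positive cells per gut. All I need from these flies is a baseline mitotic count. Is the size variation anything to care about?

No, that sounds like a normal midgut. Enterocytes become polyploid by endoreplication, and they don't all reach the same level, so a posterior field commonly mixes 8C and 16C nuclei with some higher and some still maturing. A nucleus half as wide again has roughly three times the volume, which fits one or two extra endocycles. Mating also promotes enterocyte growth, and flattening under the coverslip adds to the apparent spread.

Three to eight pH3-positive cells per gut is a reasonable baseline for unchallenged mated females, and the tidy epithelium agrees. I'd carry on counting, keeping a few things consistent:

1. Match age, mating, food, temperature and dissection time, and flip onto fresh food every two days or so, since bacterial buildup raises proliferation.
2. Count the whole midgut between the same landmarks, focusing through both walls, and exclude incomplete guts.
3. Confirm that each pH3 signal sits on condensed chromatin by DAPI, and score an anaphase or telophase pair as one mitosis.
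4. Aim for 15 to 20 guts from each of three independent cohorts, keeping the zeros, because low counts are noisy.

Nuclear size would only deserve another look if it came with crowded small cells, multilayering or counts climbing into the dozens. You don't need to measure it for this baseline.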